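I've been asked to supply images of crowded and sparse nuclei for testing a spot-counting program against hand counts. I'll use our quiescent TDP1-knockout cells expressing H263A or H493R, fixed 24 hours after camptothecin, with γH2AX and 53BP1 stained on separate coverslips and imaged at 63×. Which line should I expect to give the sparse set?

Bleed-through is the obvious concern with two stains, but these are on separate coverslips. I also notice that they share a pathway, and related tests can jointly miss something, as when blots and sequencing both overlook a duplicated mouse gene by examining only its local structure.

For that to hurt me, I'd have to infer something beyond what the tests see. Anyone ranking repair would be doing so: H263A can lose both markers while holding more breaks than H493R, so that job needs a physical assay on every line. But my program is judged against hand counts of visible spots. Hidden breaks may well be present, and they change neither count.

I expect H263A to give the sparse nuclei and H493R the crowded ones. I'll stain and image as usual, and label each file with its hand-counted number of foci.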